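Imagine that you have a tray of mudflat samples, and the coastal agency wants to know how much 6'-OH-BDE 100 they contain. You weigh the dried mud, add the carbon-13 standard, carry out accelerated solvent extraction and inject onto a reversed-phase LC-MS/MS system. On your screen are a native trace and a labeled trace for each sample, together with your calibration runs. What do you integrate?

You integrate two peaks per trace. This compound and its label both convert into an unidentified OH-pentaBDE that elutes a little earlier, and extraction drives that further than your standards suggest. Taking only the expected peak sacrifices signal and can hide real detections. Mud shifts retention, so find the pair in each injection's labeled trace, and confirm native peaks by coelution and a second transition. Add parent and product within each trace, then divide native by labeled, for calibrants too. Correction may remain incomplete, so check and report matrix spike recoveries.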